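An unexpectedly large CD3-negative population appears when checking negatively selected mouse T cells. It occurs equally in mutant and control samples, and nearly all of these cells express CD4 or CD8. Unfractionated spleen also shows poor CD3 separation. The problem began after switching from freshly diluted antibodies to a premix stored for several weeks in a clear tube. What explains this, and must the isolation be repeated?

The CD3 reagent in your premix has most likely deteriorated, and you probably don't need to repeat the isolation. Cells expressing CD4 or CD8 after T cell selection are almost all T cells, and poor separation in unfractionated spleen points to the stain. Weeks in a clear tube allow light damage, especially to tandem dyes, and dilute antibodies are less stable.

To confirm, stain spleen and isolated cells with the old premix and freshly diluted antibodies side by side, for 20 minutes at 4°C in the dark. Include CD19 and a viability dye, plus CD90.2 (or CD90.1, depending on strain) as an independent T cell marker.

- If fresh CD3 restores separation, discard the premix and use your cells. Extra signal in the donor channel, such as PE from PE-Cy7, indicates tandem breakdown.
- If CD3 stays dim but the cells are CD90-positive, try another vial or fluorochrome, and check that detector with QC beads and fresh compensation controls.

Only repeat the selection if a working stain shows real contamination. If no cells remain, the combined CD4 and CD8 gates give a reasonable provisional purity estimate.

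From now on, make the mix on the day and protect it from light. Review other experiments stained with that tube too, since other colors may have suffered.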